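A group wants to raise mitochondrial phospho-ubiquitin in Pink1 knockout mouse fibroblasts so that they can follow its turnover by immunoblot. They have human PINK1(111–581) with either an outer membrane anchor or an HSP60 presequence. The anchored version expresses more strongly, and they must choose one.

Phosphorylation scales with kinase abundance times the fraction activated. That fraction apparently depends on TOM complex engagement and an intact helix, beginning at Ile111, packed against the C-terminal extension. Anchoring bypasses TOM, so abundant protein can yield no detectable phospho-ubiquitin even after depolarization, despite reported Parkin recruitment. Therefore choose the HSP60 fusion and depolarize. Evidence is thin and laboratories differ, so check both constructs in these fibroblasts beside wild type and D384A, blotting PINK1 and phospho-Ser65 ubiquitin after three hours of vehicle or 10 µM CCCP.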